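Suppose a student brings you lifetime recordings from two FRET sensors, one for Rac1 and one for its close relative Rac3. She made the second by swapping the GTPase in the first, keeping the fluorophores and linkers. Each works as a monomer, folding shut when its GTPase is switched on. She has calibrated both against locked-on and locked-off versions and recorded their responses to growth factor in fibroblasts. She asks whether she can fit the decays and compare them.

She can. When would we hesitate? We would if the signal depended on subunits working together, as in CaMKII, where neighbours phosphorylate each other to prolong activity. There, tags that one isoform tolerates may disrupt assembly of another, so we would check complex size before interpreting amplitude or decay. But her sensors each work as a single molecule, and there is no complex for the tags to break. She should fit each cell's decay, convert amplitudes with her calibrations, and compare the two sensors across independent transfections as usual.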